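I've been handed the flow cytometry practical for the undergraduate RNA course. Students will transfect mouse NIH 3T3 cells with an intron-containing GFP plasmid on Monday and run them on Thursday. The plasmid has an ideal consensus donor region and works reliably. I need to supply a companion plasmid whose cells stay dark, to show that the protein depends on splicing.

The standard move is to mutate one "invariant" donor base, but that would probably give my students two green samples. In a transfected reporter with consensus flanks, either single change leaves a large positive population, even when the resulting donor is rare in nature. Presumably U1 still pairs with the flanks, and the many plasmid copies cover for poorer splicing.

I need two hits, then. I'll confirm that the last exon base and intron positions three to six match consensus, and change both donor bases. My fallback is one donor change plus a weakened flank. I'll make a single mutant too, as a prediction exercise.

Before term, I'll transfect each beside the parent, with a red marker, and compare percent green and intensity on day three using one gate. The companion must look like marker-only cells. Support for this rule is limited to one intron in two lines, so the rehearsal matters.

My handout should add that green cells don't demonstrate normal splicing, and that this tolerance can't be assumed for disease variants.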